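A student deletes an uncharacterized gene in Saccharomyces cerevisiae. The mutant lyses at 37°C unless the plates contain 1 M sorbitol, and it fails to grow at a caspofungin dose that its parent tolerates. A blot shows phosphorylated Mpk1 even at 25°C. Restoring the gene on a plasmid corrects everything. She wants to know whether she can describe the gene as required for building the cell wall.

**What might a quick conclusion get wrong?**

It could call a fortified wall weak. Trapped glycerol raises turgor, which can produce all three phenotypes. The plasmid would correct either cause.

**What should she do first?**

She should follow A600(t)/A600(0) in water with and without 150 µg/ml Zymolyase 20T, and measure intracellular glycerol per A600, comparing both with the parent. She should also delete both GPD1 and GPD2 to block glycerol synthesis.

**How should she decide?**

Fast digestion, normal glycerol and persisting phenotypes favor a wall defect. Slow digestion, high glycerol and suppression favor glycerol homeostasis.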